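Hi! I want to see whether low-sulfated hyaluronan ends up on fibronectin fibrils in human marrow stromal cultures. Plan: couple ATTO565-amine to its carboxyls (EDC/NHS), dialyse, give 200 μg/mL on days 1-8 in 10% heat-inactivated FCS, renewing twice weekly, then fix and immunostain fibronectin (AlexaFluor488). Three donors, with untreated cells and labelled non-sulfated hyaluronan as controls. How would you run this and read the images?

I'd run it much as planned, with light labelling and sequential confocal imaging. The result to look for is ATTO565 signal tracing fibronectin fibrils with the sulfated polymer, and much less with the non-sulfated one.

Aim for roughly one dye per hundred disaccharides, which leaves the charge and most binding sites unchanged. Dialyse against salt and then water until the dialysate is no longer fluorescent. Measure the labelling of both polymers so that you can compare their brightness fairly.

Grow the cells on coverslips. On day 8, wash with PBS, fix in 4% paraformaldehyde, block and stain. Skipping permeabilisation keeps the fibronectin stain mainly extracellular. Include secondary-only and single-colour coverslips, take z-stacks, and keep the settings constant.

Choose fields in the fibronectin channel, make a fibril mask, and compare ATTO565 intensity on the fibrils with that just beside them in single optical sections. Line profiles across fibrils should show coincident peaks. Perinuclear dots are probably endocytosed material, so score those separately. Summarise by donor, giving three biological replicates.

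Untreated cells set the autofluorescence background. The non-sulfated control shares the dye, coupling chemistry and serum exposure, so stronger fibril labelling with the sulfated polymer points to sulfation, provided the chain lengths are similar. Consistent enrichment across donors would show that it ends up on fibronectin fibrils, at a resolution that establishes location but not direct molecular binding.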